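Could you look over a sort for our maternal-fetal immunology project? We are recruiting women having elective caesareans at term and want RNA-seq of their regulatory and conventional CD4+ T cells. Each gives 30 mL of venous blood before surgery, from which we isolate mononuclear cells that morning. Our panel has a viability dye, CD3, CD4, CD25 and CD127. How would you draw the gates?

Your panel will do. Gating needs rethinking when cells come from decidua, where some Tregs express CD127 and CD25-high CD26-low selection may recover more of them. Reports on that are mixed, so check it locally if you ever add tissue. Your cells come from blood, where the standard gates apply.

Within live, single CD3+ CD4+ cells, collect Tregs as CD25-high CD127-low and conventional cells as CD25-low CD127-positive. Fix a small portion of each fraction, confirm its identity with FOXP3 and Helios staining, and extract RNA from the rest.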